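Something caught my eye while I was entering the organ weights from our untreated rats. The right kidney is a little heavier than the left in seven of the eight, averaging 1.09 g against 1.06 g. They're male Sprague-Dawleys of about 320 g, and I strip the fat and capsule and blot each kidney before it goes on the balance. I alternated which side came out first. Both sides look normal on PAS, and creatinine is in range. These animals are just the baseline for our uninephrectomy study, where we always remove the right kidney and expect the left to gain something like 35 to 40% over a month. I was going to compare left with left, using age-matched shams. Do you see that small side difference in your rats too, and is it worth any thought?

That small difference is normal and needs no change to your plan. The right kidney is commonly reported to be slightly heavier in rats, and your weights are reasonable for 320 g males. With consistent trimming, alternated removal order, and normal PAS and creatinine, there is nothing to chase.

The gap is 0.03 g, or about 3%, whereas a 35 to 40% gain would add roughly 0.4 g to the left kidney. Comparing left with left removes the side difference altogether, and your age-matched shams account for the month of ordinary growth.

Two things are handy when you write it up:

- Weigh each right kidney at nephrectomy, prepared the same way. Multiplying by 0.97 gives a rough starting weight for that animal's left kidney.
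- Report left kidney weight both in grams and relative to body weight, since operated rats may grow a little differently from shams.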